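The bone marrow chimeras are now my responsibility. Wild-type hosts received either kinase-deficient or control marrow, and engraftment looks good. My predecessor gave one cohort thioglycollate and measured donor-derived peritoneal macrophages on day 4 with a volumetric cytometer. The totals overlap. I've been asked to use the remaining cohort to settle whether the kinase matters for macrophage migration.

Repeating that measurement would only sharpen my estimate of accumulation. Chimeras confine the deficiency to marrow-derived cells, but the total still reflects both recruitment and loss. If the kinase speeds both, its absence might be invisible. I don't know that this happens here, so the remaining animals should test it.

I'll split each marrow group at random on day 4 of thioglycollate. Half get 1.25 µg of lipopolysaccharide (LPS) in 250 µL intraperitoneally, and half get PBS. Four hours on, I'll count live donor macrophages. First I need a pilot showing an unmistakable fall in control chimeras.

My key estimate is the marrow-by-treatment interaction on log counts. Exponentiated, it tells me how many times greater retention is in the deficient group.

A kinase could affect LPS sensing too, which is another reason to run transwells no matter what. PBS-arm cells will get 18 hours with or without MCP-1, and I'll compare each condition separately.

Concordant differences would mean altered migration. To clear the kinase, I need both assays' intervals within equivalence limits written down beforehand.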